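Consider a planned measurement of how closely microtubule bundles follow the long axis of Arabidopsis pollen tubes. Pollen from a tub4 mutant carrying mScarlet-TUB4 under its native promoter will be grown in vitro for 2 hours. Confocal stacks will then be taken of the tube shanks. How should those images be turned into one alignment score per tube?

Each pixel sums background, free reporter and reporter on microtubules. Only the last produces filament-shaped ridges, so angles are meaningful only where it stands out.

In Arabidopsis grains, tagged tubulin generally fails that condition, and a MAP4 microtubule-binding domain reporter is used instead. Here every image comes from a tube, where native-promoter mScarlet-TUB4 in its mutant does label microtubules. The line is suitable. As labelling varies between laboratories, confirm once that the ridges disappear after 15 minutes in 1.5 μM oryzalin and stay in DMSO.

Trace the ridges as short segments, each with length L and angle θ to the local tube axis. A segment looks identical when rotated by 180°, so its contribution must repeat over that interval, as cos 2θ does. Weighting by length prevents finely divided bundles from counting extra, which gives:

S = Σ(L cos 2θ) / ΣL

S is 1 for axial bundles, −1 for transverse bundles and 0 for evenly spread angles. Image the mScarlet-TUB4 tubes as intended and report S for each.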